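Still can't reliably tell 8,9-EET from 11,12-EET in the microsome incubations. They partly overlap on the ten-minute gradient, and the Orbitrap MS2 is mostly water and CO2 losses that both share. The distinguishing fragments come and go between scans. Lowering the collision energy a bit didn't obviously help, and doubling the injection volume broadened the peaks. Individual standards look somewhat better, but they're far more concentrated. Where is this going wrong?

Most likely you have too few ions. The distinguishing EET fragments carry a small share of the signal, so at sample concentrations they hover around the Orbitrap's noise threshold and drop out. That fits the stronger standards looking better. To check, dilute each standard to the sample level in both solvent and extracted blank microsomes. Flickering in both means a sensitivity limit, while flickering only in matrix points to suppression or co-isolated background.

Use scheduled PRM on m/z 319.228 with about 1 m/z isolation, 35,000 resolution, AGC 2e5 and a maximum injection time of 200 to 250 ms, dropping other scans to keep ten points per peak. Then read the actual injection times. If they hit the maximum, you need more time or more analyte. If they stay short, the target is being reached, possibly by background, so raise it to 5e5 or 1e6.

Extract m/z 155.071 for 8,9-EET and 208.110 and 167.108 for 11,12-EET within 10 ppm, and integrate across the peak. Check each standard for signal in the other's channels, because the fragments aren't all exclusive. Compare NCE 15 to 40 in steps of 5 by absolute diagnostic ion intensity, since lowering the energy may simply favour water and CO2 loss.

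The broadening probably comes from an injection solvent stronger than the starting mobile phase. Dry the extract, redissolve it in a quarter of the volume at 30 to 40% organic, and use your original injection volume. Add solid-phase cleanup if the matrix test was worse. Then flatten the gradient around the EETs to about 1% organic per minute. Check where 8-HETE and 12-HETE elute too, as they share the precursor and some fragments.

If the signal is still poor, look for DHETs at m/z 337.238. Large amounts suggest epoxide hydrolase is consuming your EETs, and a soluble epoxide hydrolase inhibitor such as AUDA may help. Failing that, pool incubations or move to MRM on a triple quadrupole.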